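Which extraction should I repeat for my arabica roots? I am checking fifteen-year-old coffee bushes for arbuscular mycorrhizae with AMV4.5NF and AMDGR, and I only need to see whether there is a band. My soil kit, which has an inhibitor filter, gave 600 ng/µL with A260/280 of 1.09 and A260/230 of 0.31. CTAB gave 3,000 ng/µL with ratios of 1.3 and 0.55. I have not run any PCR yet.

Test the kit extract before repeating anything. Its ultraviolet-absorbing contaminants need not inhibit Taq once diluted, and this short, multicopy target needs little DNA. CTAB extracts can fail despite better ratios. Divide the reading by 20 to get the dilution factor, here 30-fold, even though the reading is probably inflated. Run 2 µL in a 25 µL reaction, and keep the extract if it gives a distinct band near 300 bp with a blank no-template control. Published evidence is thin, so let that PCR decide.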